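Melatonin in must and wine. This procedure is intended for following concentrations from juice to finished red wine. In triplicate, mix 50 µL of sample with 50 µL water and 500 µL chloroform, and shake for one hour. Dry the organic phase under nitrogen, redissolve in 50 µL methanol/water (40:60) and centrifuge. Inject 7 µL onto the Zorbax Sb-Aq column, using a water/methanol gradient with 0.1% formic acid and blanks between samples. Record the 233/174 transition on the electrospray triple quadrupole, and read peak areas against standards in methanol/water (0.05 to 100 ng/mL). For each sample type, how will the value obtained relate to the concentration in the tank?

The procedure starts with 50 µL of sample and ends with 50 µL of extract, so there is no nominal dilution factor. However, reading against solvent standards gives the tank concentration only if all the melatonin is recovered and it ionises as efficiently in the extract as in clean solvent.

Melatonin is neutral at wine pH and should partition well into the excess chloroform, leaving most sugars, acids and pigments behind. Some will still be lost during transfer and redissolution, or at the interface, particularly in pulpy must. Chloroform also extracts other small organic compounds, and any that coelute can change the electrospray response, usually by suppressing it. The 233/174 transition does not prevent this, because suppression occurs before mass selection. Blanks reveal carryover and triplicates measure precision, but neither measures this bias.

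A constant proportional loss would still allow trends to be followed. Here, though, the matrix changes along the very series being compared. Juice contains roughly 200 g/L sugar and no ethanol, whereas red wine contains roughly 13% ethanol, yeast metabolites and phenolics extracted from the skins. Recovery and response cannot be assumed equal, and there is no internal standard to track them.

To correct for both, add deuterated melatonin to each sample before extraction and to the standards, and calibrate on area ratios. Alternatively, use standard additions at each stage. Comparing samples spiked before and after extraction with solvent standards will separate extraction loss from ionisation effects.

As written, the method gives apparent concentrations that are probably below those in the tank, by an unknown factor that may differ among juice, fermenting must and finished wine. The size of each bias requires the spiking test, and until then a modest rise or fall during vinification cannot be assigned to melatonin itself.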